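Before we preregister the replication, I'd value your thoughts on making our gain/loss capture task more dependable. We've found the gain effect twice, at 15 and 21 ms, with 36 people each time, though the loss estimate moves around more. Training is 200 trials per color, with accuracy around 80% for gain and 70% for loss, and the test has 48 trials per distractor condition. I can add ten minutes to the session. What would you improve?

I'd spend nearly all ten minutes on the test, since 48 trials per condition is thin for a 15 to 21 ms effect. At about 2.5 seconds per trial, you can reach roughly 120 each for gain, loss and neutral, or 100 if you also have a distractor-absent condition. With a trial SD of 150 ms, going to 120 cuts the measurement error of each person's difference score from about 31 to 19 ms. Capture can fade during an unpaid test, so include a short training refresher halfway and preregister a secondary analysis by block. For a strict replication, put the refresher after the original test length and report that portion separately.

Next I'd look at the accuracy gap. People correctly select the gain color about 160 times and the loss color 140, which could itself weaken loss capture. Equate the counts by always presenting the color with the fewest correct responses so far, breaking ties randomly.

Also tabulate the outcomes people actually received. If missing the loss color costs more than finding it, you are rewarding attention to it. To make attending costly, have correct loss responses lose money 80% of the time and win the same amount otherwise, reverse that for gain, and score errors and timeouts as zero for every color. People largely keep responding when told only that they can win or lose money. Pilot these changes and declare them. If repeating the gain effect is the priority, keep your schedule and make loss secondary.

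Training is already long enough. Make sure the neutral color is trained equally as a target, counterbalance the colors, and save a minute at the end to ask what each predicted. Loss timeouts and loss capture concentrated in people who knew the rule would suggest they were spotting the color and withholding responses.

I'd also recruit more people, because 36 gives 80% power only for a dz of about 0.48, and the wandering loss estimate may simply be sampling noise. Plan around 12 to 15 ms using your observed SD of the differences. For 90% power, you need about 70 people at dz = 0.4, or 120 at 0.3. Preregister gain minus neutral as primary, fix the exclusion rules, and test gain against loss directly before claiming an asymmetry.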